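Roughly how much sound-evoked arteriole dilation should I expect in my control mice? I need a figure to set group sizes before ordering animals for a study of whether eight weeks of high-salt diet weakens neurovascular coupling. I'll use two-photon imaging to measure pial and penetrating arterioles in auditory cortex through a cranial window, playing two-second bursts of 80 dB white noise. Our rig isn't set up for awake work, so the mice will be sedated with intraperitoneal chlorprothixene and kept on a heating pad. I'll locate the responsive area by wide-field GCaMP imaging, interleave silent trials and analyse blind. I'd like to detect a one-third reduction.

In awake mice, a brief sensory stimulus commonly dilates cortical arterioles by a few percent to something over ten percent, depending on the vessel and its location. I hesitate to carry that range into this preparation, because chlorprothixene does more than keep an animal still. It blocks alpha-1 adrenergic, serotonin, dopamine, histamine and muscarinic receptors, so it can lower blood pressure, relax resting arteriolar tone and interfere with pathways that contribute to evoked dilation. The control response could be much smaller than the awake one, or barely measurable, although reports of such suppression are mixed. I cannot tell how much from the pharmacology alone.

The existing safeguards do not settle this. The heating pad prevents cooling, silent trials account for spontaneous vasomotion, and blinding protects the analysis. Wide-field GCaMP should prevent imaging the wrong area and will show that the mice hear the noise, but neurons can respond well while the vessels barely move. A good calcium map could therefore give false reassurance, and eight weeks of feeding might end with almost no dilation for salt to reduce.

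Group size also depends on variability relative to the mean. For a one-third reduction, at 80% power and two-sided 5% significance, a between-mouse standard deviation of 30% of the control mean requires about 14 animals per group. At 50% it requires about 36, and at 100% over 140. If sedation shrinks the response while measurement noise stays the same, a borrowed figure could leave the study badly underpowered. Imaging more vessels helps precision but does not replace mice.

Before ordering the cohort, I would image about five normal-diet mice of the intended strain and final age, using exactly this sedation and stimulus. If dilation stands clearly above the silent trials in each, I would size the study from their mean and a conservatively inflated between-mouse standard deviation. If calcium responses are present but dilation is weak or absent, I would drop chlorprothixene and establish a measurable response under another regimen, such as low-dose medetomidine, before starting the diet.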